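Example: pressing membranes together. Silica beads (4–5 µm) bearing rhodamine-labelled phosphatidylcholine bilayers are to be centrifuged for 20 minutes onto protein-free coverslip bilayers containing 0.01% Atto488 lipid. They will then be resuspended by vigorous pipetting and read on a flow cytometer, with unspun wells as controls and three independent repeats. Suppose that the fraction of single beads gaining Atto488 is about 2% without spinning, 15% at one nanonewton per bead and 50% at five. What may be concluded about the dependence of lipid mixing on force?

The cytometer reports green fluorescence on a bead, so I ask whether beads could acquire it without mixing. Rhodamine spillover and free lipid transfer should also appear in unspun wells, which give only 2%.

Could harder contact simply tear off coverslip membrane? At 0.01%, I estimate roughly 300 dyes per square micrometre of bilayer. A contact about 100 nm in radius holds only around ten, far below ordinary cytometer detection. Scraping would have to collect roughly a hundred times that area. A hemifusion connection, however, lets thousands of dyes diffuse onto a bead within minutes. Without mixing, I would expect the spun beads to stay near background.

I also wonder whether fused beads remain stuck. Vigorous pipetting should break a narrow lipid connection on a bead this large, and losing positives would lower the measured fraction. To create the rise, losses would instead have to remove mostly negative beads at higher force, which seems unlikely.

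I conclude that pressing these protein-free bilayers together increases the probability of lipid mixing within 20 minutes, by about 13 percentage points over background at one nanonewton and 48 at five. Any retention would make those figures conservative. The data do not distinguish hemifusion from full fusion or establish a precise force law.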